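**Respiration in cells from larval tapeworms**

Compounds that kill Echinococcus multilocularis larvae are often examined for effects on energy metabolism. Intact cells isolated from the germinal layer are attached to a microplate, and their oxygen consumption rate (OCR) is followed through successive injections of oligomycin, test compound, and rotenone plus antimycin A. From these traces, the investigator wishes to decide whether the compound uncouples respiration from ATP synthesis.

These cells can keep consuming oxygen undiminished after rotenone plus antimycin A, although their mitochondria respond to uncouplers. The remainder therefore cannot be assumed to be non-mitochondrial, and subtracting it makes ratios unstable. Because this observation comes from one laboratory, first compare the inhibitors with vehicle, using stocks verified on mammalian cells. If OCR holds steady, omit both injection and subtraction. Calculate (OCR after − OCR before) / OCR before across each well's compound injection, alongside DMSO and FCCP controls. Confirm any rise by showing loss of membrane potential with TMRE.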